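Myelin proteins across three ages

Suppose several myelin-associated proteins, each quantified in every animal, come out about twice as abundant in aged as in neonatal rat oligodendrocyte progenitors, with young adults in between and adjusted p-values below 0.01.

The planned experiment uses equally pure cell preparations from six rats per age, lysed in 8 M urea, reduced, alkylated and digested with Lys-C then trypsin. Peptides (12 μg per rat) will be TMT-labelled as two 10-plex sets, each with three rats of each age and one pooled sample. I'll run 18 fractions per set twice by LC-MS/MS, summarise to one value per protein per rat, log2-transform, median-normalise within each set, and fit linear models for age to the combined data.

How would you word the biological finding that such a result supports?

The wording depends on whether anything in the handling could favour one age. Labelling and running two sets separately will introduce protein-specific offsets that median normalisation won't remove. However, each set contains three rats of every age, and these proteins are measured in every animal, so an offset shifts all ages equally on the log scale. Left unmodelled, it mainly adds variance and weakens significance. Including set in the model is sensible, but its omission wouldn't manufacture this gradient.

The reagents also have side effects. Urea can carbamylate amines, blocking cleavage and TMT labelling, and it extracts very hydrophobic proteins such as PLP incompletely. Those losses would need to differ about twofold by age, which is unlikely with identical processing and equal peptide input. Co-isolation during TMT measurement generally compresses ratios, so the true difference may be somewhat larger.

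The step that could track age is tissue dissociation, which releases myelin fragments from adult brain and very few from neonatal brain. These proteins are so abundant in myelin that modest carryover could matter. With equally pure preparations, I wouldn't make that the leading explanation, particularly as myelination is already extensive in young adults and your signal rises further. If purity refers only to marker-positive cell counts, though, staining the isolated cells for adherent debris would be worthwhile.

I would write: "Several myelin-associated proteins increased in relative abundance with age in isolated rat oligodendrocyte progenitors, reaching approximately twofold higher levels in aged than in neonatal cells, with intermediate levels in young adults (six rats per age, adjusted p < 0.01)." Name the proteins, and report aged versus young adult separately, since the neonatal comparison includes maturation. A shift towards a more differentiated state is a reasonable hypothesis, but these data don't measure myelinating capacity.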